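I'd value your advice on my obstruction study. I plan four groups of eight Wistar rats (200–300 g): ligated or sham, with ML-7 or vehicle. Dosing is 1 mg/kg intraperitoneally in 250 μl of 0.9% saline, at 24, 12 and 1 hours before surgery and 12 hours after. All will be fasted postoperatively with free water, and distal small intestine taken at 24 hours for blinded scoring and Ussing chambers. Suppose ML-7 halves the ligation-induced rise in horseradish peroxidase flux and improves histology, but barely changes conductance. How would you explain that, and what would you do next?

The two permeability readouts measure different things. Conductance reflects small ions moving mainly between cells, through abundant junctional pores and any damaged areas. Horseradish peroxidase, at about 44 kDa, crosses by transcytosis or through rare, large paracellular leaks. Those routes can carry most of the protein while contributing little current, so halving the excess flux need not move conductance appreciably.

One possible concern is that four injections, or the saline itself, might alter the gut. To explain the result, they would have to affect the drug and vehicle groups differently, yet both receive the same schedule and volume. Each dose is only about 1 ml/kg, trivial beside the fluid shifts of obstruction, and the sham groups will reveal any baseline drug effect. This concern can be dismissed.

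Attribution is a more substantial limit. ML-7 inhibits myosin light chain kinase in smooth muscle and endothelium as well as epithelium, and its selectivity is imperfect. Reduced wall tension or inflammation could therefore contribute to the protection. This leaves the benefit intact but keeps its cellular site open.

The likeliest explanation is that ML-7 partly protects against mucosal injury and macromolecular leakage, consistent with a role for myosin light chain kinase, while ionic permeability is governed largely by other processes, such as claudin changes or residual damage. The next step is to confirm reduced light chain phosphorylation in enterocytes, using immunostaining or isolated epithelium, and to localise the peroxidase by electron microscopy to endosomes or intercellular spaces. Adding 4 kDa dextran flux and dilution potentials would help separate the leak and pore pathways. Fewer peroxidase-filled endosomes with unchanged dextran flux would favour reduced transcytosis, whereas parallel falls in both tracers would favour less paracellular leakage. A more selective inhibitor, such as the peptide PIK, would then strengthen the kinase assignment.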